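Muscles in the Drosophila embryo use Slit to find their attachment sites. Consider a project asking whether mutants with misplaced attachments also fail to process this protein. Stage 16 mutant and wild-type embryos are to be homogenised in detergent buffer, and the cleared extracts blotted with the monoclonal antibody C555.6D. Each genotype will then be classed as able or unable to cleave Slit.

This classification needs a second antibody. C555.6D recognises the C-terminal portion, and some embryo extracts rarely yield a Slit-C band even though cleavage has taken place. A mutant with normal processing could therefore be classed as defective.

Probe matched blots with anti-Slit-N at 1:50,000 and C555.6D at 1:100. Search near both 40 and 80 kDa for Slit-C. Its size and ease of detection vary among laboratories, so establish the local pattern in wild type first. An 80 kDa band should almost disappear in amontillado mutants. If neither fragment is visible, check the assay with a positive control.

Where Slit-N is the sole fragment, examine a hot-SDS extract of the pellet and the medium from dissociated embryos, and thereafter collect any fraction containing Slit-C. Failure to find it establishes neither degradation nor a block in cleavage.

Slit-N demonstrates processing without measuring its extent. Class every mutant that shows Slit-N as able to cleave Slit, and set aside a complete processing failure as the explanation for its muscle defect.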